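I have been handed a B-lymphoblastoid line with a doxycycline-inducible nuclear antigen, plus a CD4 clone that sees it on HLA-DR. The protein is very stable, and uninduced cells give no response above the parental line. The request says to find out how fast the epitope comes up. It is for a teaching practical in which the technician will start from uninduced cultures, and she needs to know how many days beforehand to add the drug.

I should run an ordinary induction time course. Adding doxycycline to fresh cultures is exactly what the technician will do, so it will measure the delay she has to allow for.

The stable nuclear protein did make me pause. Class II draws slowly on accumulated protein, so induction can badly understate how fast an already presenting cell replaces its epitopes. If that were my question, I would strip presenting cells in pH 3.1 citrate/phosphate for 20 minutes on ice and time their recovery. But her cultures start without antigen, and the accumulation time belongs in the answer. A recovery curve would leave it out and could lead her to induce too late.

I will stagger the additions so that cultures have had between zero and ten days of induction, then fix and assay them together. I will subtract the uninduced background and check with titrated peptide that the clone is not saturated. I expect onset after a couple of days and a plateau after a week or more. I will recommend the shortest interval that gives a dependable response.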